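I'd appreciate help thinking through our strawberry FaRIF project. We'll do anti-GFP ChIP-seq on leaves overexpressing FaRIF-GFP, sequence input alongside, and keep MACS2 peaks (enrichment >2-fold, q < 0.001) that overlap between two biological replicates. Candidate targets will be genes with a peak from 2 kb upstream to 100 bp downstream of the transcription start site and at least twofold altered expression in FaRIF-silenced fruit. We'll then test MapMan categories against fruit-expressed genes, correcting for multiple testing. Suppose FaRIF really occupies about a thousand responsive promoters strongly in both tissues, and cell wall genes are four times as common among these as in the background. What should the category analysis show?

Let's imagine we end up with the wrong categories although the input and replicate agreement looked fine. Which step could have done that unseen?

We could have admitted false peaks. Overexpressed protein can occupy weak sites, and open promoters can appear reproducibly in ChIP without being fully corrected by input. Our category result might then depend on the cutoff. But how many false targets would we need? Suppose, for illustration, that cell wall genes make up 2% of the background and so 8% of our thousand true targets. Adding a thousand false targets at the background rate still gives 100 cell wall genes against 40 expected, or 2.5-fold enrichment. Even that much contamination is unlikely, since each gene needs a replicated promoter peak and a twofold expression change. Strong sites should also survive any reasonable threshold.

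We could instead have lost true targets by doing ChIP in leaves, where fruit promoters might be closed. Our controls would miss that, but we have stipulated strong occupancy in both tissues, so it does not apply. Even randomly losing half the targets would leave roughly 40 cell wall genes against 10 expected.

So we should see the MapMan cell wall category clearly overrepresented, at about fourfold or slightly less, and comfortably significant after correction. With our illustrative numbers, that is about 80 genes where 20 were expected. Neither route to failure is likely here, and we can read the result as enrichment of cell wall genes among FaRIF's bound, responsive targets.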